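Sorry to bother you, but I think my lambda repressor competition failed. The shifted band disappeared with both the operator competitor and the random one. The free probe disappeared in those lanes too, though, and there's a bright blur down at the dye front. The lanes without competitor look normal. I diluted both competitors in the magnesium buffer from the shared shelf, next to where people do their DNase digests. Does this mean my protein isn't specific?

No, this doesn't tell you about specificity. Your probe was most likely degraded by DNase in the shared buffer. Real competition would increase the free probe, whereas yours became small fragments at the dye front.

- To check, incubate probe without protein in the shared buffer, in fresh buffer, and with each competitor stock for your usual binding time, then run a gel.
- Discard both competitor dilutions and remake them in fresh TE with 50 mM NaCl. Replace the stocks only if they also degrade the probe.
- Repeat with 10-fold and 100-fold competitor, leaving out magnesium, which lambda repressor doesn't need for binding.

Specific binding will show as the operator removing the shift while random DNA largely spares it. Do warn the others about that bottle.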